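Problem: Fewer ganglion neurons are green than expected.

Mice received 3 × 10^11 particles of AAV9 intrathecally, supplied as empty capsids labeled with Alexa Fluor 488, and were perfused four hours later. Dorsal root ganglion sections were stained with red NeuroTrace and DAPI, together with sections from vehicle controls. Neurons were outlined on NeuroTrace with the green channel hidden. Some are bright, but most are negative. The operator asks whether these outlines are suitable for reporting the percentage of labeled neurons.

Data like these arise when labeled capsids reach the ganglion and bind to or enter some neurons more than others. The fluorescence comes from dye that was already on the particles when they were injected.

Outlining on NeuroTrace can become unreliable after weeks of strong expression from high-dose intrathecal AAV9-GFP. In that setting, some intensely green neurons lack Nissl staining and others are replaced by satellite cell nodules, so the green channel needs its own search and the tissue needs lesion scoring. Here, however, the capsids were empty. There is no reporter to overexpress, and four hours is too short for nodules to replace neurons. The usual outlines are appropriate, and the count should proceed as follows.

1. Code the slides so that the counter does not know the treatment. Sample the same spinal levels in every mouse, spacing sections so that no neuron is counted twice.
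2. Acquire all images with identical settings, avoiding saturation.
3. Keep the green channel hidden while outlining NeuroTrace-stained neurons with visible nuclei. This prevents bright cells from being chosen preferentially. Existing outlines made this way can be kept.
4. Use DAPI to keep the small surrounding glial cells outside each outline.
5. Derive one green threshold from the identically processed vehicle ganglia, which accounts for neuronal autofluorescence, and apply it to every outline.
6. For each mouse, calculate 100 × P/N, where N is the number of outlined neurons and P is the number above threshold.
7. Summarize the group using animals as the replicates.

Report the value even if it is lower than hoped, and describe it as the percentage of neurons with detectable capsid label at four hours. It does not measure transduction, which would require a vector carrying a gene and time for that gene to be expressed.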